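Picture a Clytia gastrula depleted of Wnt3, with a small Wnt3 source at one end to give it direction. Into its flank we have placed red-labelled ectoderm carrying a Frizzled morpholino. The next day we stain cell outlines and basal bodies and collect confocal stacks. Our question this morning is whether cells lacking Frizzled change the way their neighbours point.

Before looking at any basal bodies, view the actin from the side and above. A protruding rosette ringed by elongated cells has integrated poorly. It can become an aboral pole and turn distant cells without any knockdown, so interpret only flush grafts free of these signs, alongside matched controls.

Then examine the flanks. False poles organise cells radially, whereas Strabismus or Flamingo loss reverses aboral neighbours and spares oral and lateral ones. Nearby Wnt3 can hide that reversal. The evidence is slim, so check your answer in flat, blastomere-injected mosaics.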